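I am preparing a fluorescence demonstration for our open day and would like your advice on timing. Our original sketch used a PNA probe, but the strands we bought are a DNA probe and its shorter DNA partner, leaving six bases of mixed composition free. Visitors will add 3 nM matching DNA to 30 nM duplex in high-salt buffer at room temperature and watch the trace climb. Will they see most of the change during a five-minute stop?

Most people would start from k ≈ 10⁶ M⁻¹s⁻¹ for a six-base overhang, and here they would be right. Displacing DNA from PNA would call for ten bases and a much longer wait, but the strands you bought are all DNA.

Keep your design. With duplex concentration R in excess, the time to 90% signal is 2.3/(kR), or about 80 seconds at 30 nM. Five minutes accommodates a sequence that is three times slower. Set the instrument to read every two seconds, and rehearse once to confirm the timing.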